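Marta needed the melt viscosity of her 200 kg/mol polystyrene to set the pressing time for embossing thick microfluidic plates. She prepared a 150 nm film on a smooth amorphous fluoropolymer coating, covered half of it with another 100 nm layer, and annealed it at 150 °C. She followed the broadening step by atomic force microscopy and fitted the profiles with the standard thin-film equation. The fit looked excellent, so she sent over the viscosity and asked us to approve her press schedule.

Her viscosity is probably about sixfold too low, so the press time will be too short. Even in slow levelling, polystyrene slides on this coating. Above roughly 100 kg/mol, the slip length b plateaus near 300–350 nm, on the scale of monomer size times monomers between entanglements. Tens of nanometres suits only short chains. Slip accelerates levelling by about 1 + 3b/h₀, where h₀ is base thickness plus half the step, here 200 nm. Good fits can hide this. She should provisionally multiply her viscosity by six, then confirm it with an identical film on bare silicon.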